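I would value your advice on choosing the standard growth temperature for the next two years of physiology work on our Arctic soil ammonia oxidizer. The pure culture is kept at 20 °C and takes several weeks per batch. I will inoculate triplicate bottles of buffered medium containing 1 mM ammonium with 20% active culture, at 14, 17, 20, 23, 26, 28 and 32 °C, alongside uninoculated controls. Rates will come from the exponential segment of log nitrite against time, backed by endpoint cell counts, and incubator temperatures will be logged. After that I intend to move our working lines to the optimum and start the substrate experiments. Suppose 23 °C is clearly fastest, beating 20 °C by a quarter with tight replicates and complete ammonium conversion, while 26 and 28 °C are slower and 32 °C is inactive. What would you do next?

A lead of a quarter with tight replicates would be hard to blame on measurement. Your logs cover incubator drift, the uninoculated bottles cover evaporation and abiotic nitrite changes, and complete conversion argues against much ammonia escaping. I would believe that these cells made nitrite fastest at 23 °C during that batch.

How much growth does that batch represent, though? With a 20% inoculum from a similar culture, the population can increase only about fivefold before the ammonium runs out, which is a little over two doublings. Much of your fitted segment therefore reflects enzymes, ribosomes and membranes made at 20 °C. Warming can speed up that inherited machinery even at a temperature where cells cannot replace it as fast as it is damaged. Such a culture could finish 1 mM ammonium briskly and still weaken at the next transfer. Endpoint counts would expose oxidation without division, but normal counts would show only that the first two divisions succeeded.

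This matters for an Arctic organism whose rate is already falling by 26 °C. The fastest temperature in a short test often lies close to the damaging range, and the activity at 26 and 28 °C gives you no assured margin, since it could be inherited too. If injury accumulates at 23 °C, your lines might slow or fail months into the substrate work, and you could mistake heat stress for a substrate effect. At several weeks per batch, rebuilding would be expensive.

It is quite possible that 23 °C will prove sustainable, but this experiment cannot tell us, whereas 20 °C has already supported repeated transfers. I would keep the working lines at 20 °C for now and carry the triplicates at 20 and 23 °C through three more transfers with 5% inocula, about thirteen doublings, comparing rate and cell yield per ammonium oxidized each time. That costs some months, but protects two years. Adopt 23 °C only if its advantage persists and its yield holds.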